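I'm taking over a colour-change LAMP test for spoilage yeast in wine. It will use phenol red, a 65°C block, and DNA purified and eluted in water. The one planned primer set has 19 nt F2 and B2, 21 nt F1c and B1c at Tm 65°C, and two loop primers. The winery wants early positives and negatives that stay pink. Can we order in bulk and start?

Wine acidity turning the dye is the obvious fear, but purification into water deals with that. I'm less easy about self-folding segments held to a standard devised for separate strands. A strand doubling back probably grips better than that standard allows, and unneeded length may promote primer-only products. If F1c and B1c are overlong here, yellow tubes could condemn sound wine, or true positives could lag.

The bulk order can wait. Stems pared to about 12-17 nt often give faster or cleaner LAMP, though I need to check that in this weakly buffered mix. I'll buy four small pairs, with both stems shortened from the 5′ end to 17, 16, 14 and 12 nt, and watch replicate positives and blanks for 90 minutes. The quickest pair with consistently pink blanks then has to pass about 20 negatives and a dilution series prepared from wine.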